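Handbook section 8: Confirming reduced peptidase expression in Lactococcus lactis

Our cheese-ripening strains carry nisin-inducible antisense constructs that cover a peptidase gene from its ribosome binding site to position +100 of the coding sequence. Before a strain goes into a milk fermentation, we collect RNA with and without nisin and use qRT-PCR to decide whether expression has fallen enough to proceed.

1. **Span the end of the targeted stretch.** Place one primer at +10 to +30 and its partner at +160 to +200. Pairs wholly inside also amplify antisense and plasmid. Pairs wholly downstream can miss silencing, because that RNA may persist after the bound site is lost.
2. Also assay +250 to +370 and any later operon genes, to map the loss. Reports of purely local loss are limited and inconsistent, so check each target.
3. Confirm induction with an insert primer and a primer in transcribed vector sequence.
4. Harvest early and late, since silencing can wane. Treat with DNase and prime randomly, so one cDNA serves every assay.
5. Report 2^(−ΔΔCt) per amplicon, where ΔΔCt is induced minus uninduced target-minus-reference Ct. Averaging amplicons hides local loss.
6. Exclude artifacts. The spanning pair should ignore pure plasmid and show no nisin response in empty-vector cells. A 1:1 mix of induced and uninduced RNA should read at their linear mean.
7. If nothing falls despite induction, assay peptidase activity, because translation may be blocked.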